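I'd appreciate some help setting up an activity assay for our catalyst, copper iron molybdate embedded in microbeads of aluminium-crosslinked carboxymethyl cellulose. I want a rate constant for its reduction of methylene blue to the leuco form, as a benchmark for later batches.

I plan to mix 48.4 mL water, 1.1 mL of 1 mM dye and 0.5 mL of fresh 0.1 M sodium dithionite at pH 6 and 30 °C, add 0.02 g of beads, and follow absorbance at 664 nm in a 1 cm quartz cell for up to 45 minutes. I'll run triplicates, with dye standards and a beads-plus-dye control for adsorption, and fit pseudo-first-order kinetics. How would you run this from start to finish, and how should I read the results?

Let's put the concentrations up first. In 50 mL we have 22 µM dye and 1 mM dithionite, about a 45-fold excess. Our starting absorbance should be roughly 1.5, but we need to ask whether the colour survives until the beads go in. Dithionite reduces methylene blue directly and rapidly, typically within seconds at these concentrations. To measure catalysis over 45 minutes, we would need that background reaction to take many minutes at least. Our beads-plus-dye control cannot reveal the problem because it contains no reductant.

Could oxygen hold the reaction back? Air-saturated water contains roughly 0.24 mM, which consumes a comparable amount of dithionite and still leaves a large excess. With continued stirring or sampling in air, however, oxygen keeps entering while dithionite also decomposes at pH 6. Once the reductant runs out, the leuco dye turns blue again. Any slow trace could therefore mostly report aeration and reagent age.

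As written, we should expect bleaching during mixing, with or without beads, and no meaningful catalytic rate constant. I would first run the exact mixture without beads in a capped cell, adding dithionite last and recording immediately. If it clears within seconds, we need a different reductant, since simply cutting the dithionite makes it the limiting reagent and leaves it vulnerable to oxygen.

We could try fresh borohydride, whose uncatalysed reaction is usually much slower, after checking that the beads tolerate its alkalinity. We would equilibrate beads with dye at 30 °C until adsorption levels off, add reductant at time zero, and read bead-free liquid every 15–30 seconds with fixed stirring and pH. Alongside, we would run reductant-only and catalyst-free bead controls. We would then fit ln(A/A₀) against time within the linear calibration range, subtract the background constant, and report the result per gram of beads, provided that it clearly exceeds background and scales with bead loading.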